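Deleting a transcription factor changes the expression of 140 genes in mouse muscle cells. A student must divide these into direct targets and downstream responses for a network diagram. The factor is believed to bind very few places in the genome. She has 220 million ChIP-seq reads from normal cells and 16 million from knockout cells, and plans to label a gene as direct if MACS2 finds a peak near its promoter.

**1. How could using all her reads distort the diagram?**

The ChIP is about fourteen times deeper than its control. MACS2's scaling is not the same as subsampling, and the full library may reveal only about half the sites detectable near the control's depth. Direct targets would then be mislabeled as downstream.

**2. How should she obtain her peaks?**

She should draw five random tenths before duplicate removal (`samtools view -b -s 1.1`, varying the integer seed) and call each against the knockout at q = 0.05. Because the effect has had little testing, she should also call the full library, preferring the subsets if it yields fewer peaks.

**3. What should precede labeling a gene as downstream?**

She should test completeness by recalling subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is the cross-correlation fragment length. Peaks consistently passing an irreproducible discovery rate of 0.01 across all pairs should match the default subset lists. Disagreement calls for other depths. Weak sites can still escape, so she should inspect promoter tracks and confirm important assignments by ChIP-qPCR.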